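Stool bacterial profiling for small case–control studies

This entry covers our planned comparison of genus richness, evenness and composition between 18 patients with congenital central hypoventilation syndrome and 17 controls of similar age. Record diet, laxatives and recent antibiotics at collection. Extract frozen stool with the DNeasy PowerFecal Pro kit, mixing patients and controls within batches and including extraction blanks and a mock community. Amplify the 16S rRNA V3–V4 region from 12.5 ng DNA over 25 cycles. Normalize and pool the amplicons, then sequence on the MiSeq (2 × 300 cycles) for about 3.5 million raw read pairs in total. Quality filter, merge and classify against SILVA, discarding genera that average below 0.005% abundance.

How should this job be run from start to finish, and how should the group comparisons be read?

Let's begin with the read budget. Sharing 3.5 million pairs among 35 stools and a few controls gives us roughly 90,000 each, and perhaps 50,000–70,000 after processing. Could uneven depth distort richness? Our 0.005% cutoff corresponds to about three reads per sample on average, so detection near it will be patchy. At a common depth, though, that affects both groups alike, and evenness and composition depend mostly on much commoner genera.

Next we can ask whether contamination or extraction bias could create a difference. Stool is rich in bacterial DNA, so reagent background should be tiny, and with bead beating and mixed batches, the remaining bias is shared. Our blanks and mock community will reveal a failure.

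The more relevant issue is interpretation. This syndrome can involve slow gut transit and Hirschsprung disease, so we should note stool consistency and bowel surgery alongside diet and medication. These could explain a real difference without making the measurement wrong.

So we can run the plan as written. We collect and freeze all stools the same way, homogenise, extract in mixed batches, amplify, index, normalise and sequence with PhiX. We remove primers and trim while keeping enough overlap for amplicons of about 460 bases, then denoise, merge, remove chimeras and classify against SILVA. After checking the controls, we apply the abundance filter without reference to group. We compare richness and Pielou evenness at equal depth, and composition by Bray–Curtis or Hellinger ordination and PERMANOVA with a dispersion check. Individual genera get a compositional test with false discovery correction.

We read differences as associations with the syndrome and its care, in relative abundance and in richness among retained genera. With 18 against 17, a null result argues against a large shift but leaves modest ones open.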